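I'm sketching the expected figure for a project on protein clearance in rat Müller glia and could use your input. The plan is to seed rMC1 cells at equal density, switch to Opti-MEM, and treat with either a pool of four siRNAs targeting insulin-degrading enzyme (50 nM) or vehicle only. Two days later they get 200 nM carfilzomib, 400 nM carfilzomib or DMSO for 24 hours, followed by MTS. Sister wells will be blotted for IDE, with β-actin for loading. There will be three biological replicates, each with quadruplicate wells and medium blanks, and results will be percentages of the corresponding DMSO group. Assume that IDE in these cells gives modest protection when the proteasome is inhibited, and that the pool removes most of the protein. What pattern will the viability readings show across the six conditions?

If this figure misled me despite a clean IDE blot, where would the fault lie? The blot cannot show what else the siRNA treatment did, and the vehicle cells receive no RNA. Delivery stress or off-target silencing could therefore change carfilzomib sensitivity and be credited to IDE.

How large would that need to be? Any simple loss of cells or MTS activity divides out when each arm is normalised to its own DMSO wells. What remains must be an interaction with the drug, and to erase the predicted pattern it would have to protect about as much as IDE does. Pooling four sequences dilutes their individual off-target effects, and two days have passed since delivery began. I think reversal is unlikely, although extra stress could exaggerate a modest gap. A non-targeting pool would help secure the attribution.

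I also wonder about a floor, since these are substantial doses of an irreversible inhibitor. The gap would vanish if nearly all the control cells died, but proteasome inhibition need not mean complete killing within 24 hours, and nothing given suggests that it does here.

I would draw both DMSO bars at 100%, with viability falling at 200 nM and further, or levelling off, at 400 nM. At each dose, the IDE-depleted bar should sit modestly below its vehicle partner. Purely for illustration, that might be 100, 75 and 60% for vehicle against 100, 63 and 48% for knockdown, with the 400 nM knockdown lowest.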